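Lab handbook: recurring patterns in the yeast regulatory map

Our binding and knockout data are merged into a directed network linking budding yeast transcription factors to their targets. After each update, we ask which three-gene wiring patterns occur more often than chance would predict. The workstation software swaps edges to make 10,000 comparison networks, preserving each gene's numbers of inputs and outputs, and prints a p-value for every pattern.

1. Choose count or concentration beforehand, and compute both if possible. Many programs test concentration, the pattern's share of all connected triples. Randomization changes that total too, so the verdicts can be opposite.
2. **Run at least four chains with different seeds**, saving every network's counts. Each network derives from its predecessor, so even 10,000 can understate the spread and exaggerate significance.
3. Compare histograms, means, standard deviations and verdicts, because a trapped chain can look healthy alone. If they differ, add switches before and between samples. Report persistent disagreement as unresolved.
4. Calculate p = (b + 1)/(N + 1), where b of N networks match or exceed ours, since skew makes z-scores misleading. Resolution stops near one over the effective sample size, N/(1 + 2Σρ), with autocorrelations ρ summed over lags.
5. Apply Bonferroni and correlate the patterns' counts, since several hits may be one finding.
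6. Record the statistic, settings, fold enrichment, p-value and range across runs.

How often these failures occur is unknown, so check every update. Agreement does not prove uniform sampling.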